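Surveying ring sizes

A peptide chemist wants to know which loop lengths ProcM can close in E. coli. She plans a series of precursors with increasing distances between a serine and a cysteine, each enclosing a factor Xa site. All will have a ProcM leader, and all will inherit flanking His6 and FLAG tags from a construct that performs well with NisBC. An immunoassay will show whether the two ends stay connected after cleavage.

A synthetase encounters the whole peptide, including the parts added for detection. Tags accepted by one enzyme must therefore be reconsidered for the next. Although ProcM modifies diverse natural cores, a nearby FLAG tag can prevent it from making a ring that NisBC makes readily. Varying the loop while retaining FLAG could produce a series of negatives that says nothing about ring size.

The chemist should inspect tags and linkers for dense charge, then base the series on His6 and the more neutral HA. Each peptide is captured through one tag and detected through the other:

Percent resistance = 100 × digested signal / mock-digested signal.

Enzyme-free samples and alanine replacements of each ring residue define background. Fragmentation confirms the rings, since cyclization itself changes no mass.

The preference for HA has a slender basis. Charge has not been distinguished from other sequence effects, and either dehydration or closure could be the blocked step. Making one loop with each tag settles the choice before the full series is built.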